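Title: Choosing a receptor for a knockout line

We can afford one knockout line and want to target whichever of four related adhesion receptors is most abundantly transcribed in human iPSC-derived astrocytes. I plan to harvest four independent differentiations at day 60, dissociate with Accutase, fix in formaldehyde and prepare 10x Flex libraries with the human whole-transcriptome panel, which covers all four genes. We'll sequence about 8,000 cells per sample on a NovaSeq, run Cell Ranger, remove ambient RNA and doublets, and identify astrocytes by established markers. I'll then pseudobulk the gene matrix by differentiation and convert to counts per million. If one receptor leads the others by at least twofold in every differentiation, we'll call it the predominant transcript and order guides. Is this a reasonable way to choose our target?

The decision rests on comparing four different genes within a sample, so I need a count to mean about the same thing for each. Flex counts ligated probe pairs that have hybridised to fixed RNA. Each receptor is measured by its own probes, with their own binding and ligation efficiencies, target accessibility and isoform coverage. The number of probe pairs can also differ between genes. Being on the panel therefore means that a gene is detectable, without putting it on a common scale with the others.

Those differences largely cancel when one gene is compared across conditions, but here they remain in the ratio. Counts per million divides all four genes by the same total, and unique molecular identifiers remove amplification duplicates without recovering transcripts the probes missed. Could the twofold margin protect me? I doubt it, since probe effects could plausibly be that large. They would also recur in every differentiation, so a false leader could look impressively consistent. Dividing by probe number would correct only part of this.

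I am less troubled by the other steps. Accutase may clip surface receptors, but the measurement is RNA, and prompt fixation should limit transcriptional responses to dissociation. Marker selection and ambient RNA removal reasonably address contaminating cell types. Pooling thousands of cells should overcome sparse detection unless all four genes are barely expressed. Transcript abundance may not predict protein or function, but abundance is the stated criterion.

I would make one change before ordering guides: base the ranking on reverse transcription digital PCR of the four receptors, using unfixed astrocyte RNA from the same differentiations. The assays should target exons shared across each gene's isoforms and be calibrated with quantified RNA standards, since reverse transcription efficiency also varies. Sort the astrocytes if the cultures are mixed, and apply the twofold rule to those results. I am confident that Flex alone risks selecting the best-detected receptor, although its leader may still prove correct.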